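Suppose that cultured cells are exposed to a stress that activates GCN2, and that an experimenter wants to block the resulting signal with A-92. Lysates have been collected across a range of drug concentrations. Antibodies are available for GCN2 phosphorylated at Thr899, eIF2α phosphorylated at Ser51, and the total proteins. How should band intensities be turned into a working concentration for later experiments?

Begin with what produces each band. GCN2 phosphorylates itself at Thr899 and passes the signal onward by phosphorylating eIF2α. These reactions need not respond equally to an inhibitor, and A-92 can suppress the second while the first looks almost unchanged. One untested explanation is that a trace of activity maintains self-phosphorylation but cannot keep the substrate phosphorylated against phosphatases. Demanding loss of Thr899 can therefore make you overdose or reject a drug that is working. The dose must follow from the substrate.

1. Define R as phospho-Ser51 divided by total eIF2α, and check the lanes with a loading control.

2. Unstressed cells in vehicle give a baseline, B. Stressed cells in vehicle give S. With the stimulus and timing of the main experiment, the response to be blocked is S − B.

3. Stressed cells at dose d retain a response of R(d) − B. The fraction remaining is thus F = (R(d) − B) / (S − B). Measure it in twofold steps, for example from 1.25 to 20 µM.

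4. Other kinases also act on Ser51, and A-92 itself can raise the signal at only a few times the useful dose. A high F could therefore mean too little drug or too much. To separate these cases, measure every dose without stress too.

5. It follows that the working dose is the lowest one with F near zero and a drug-only ratio no greater than B, however strong Thr899 remains. A rebound at higher doses suggests overshoot.

6. If the stress also activates PERK, PKR or HRI, their contribution will survive. Aim then for the ratio in stressed GCN2-deficient cells.

Evidence for the mismatch is limited and varies between labs, and it may not extend to other inhibitors. Test your choice by confirming that GCN2 knockout or knockdown gives similar suppression and a similar phenotype.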